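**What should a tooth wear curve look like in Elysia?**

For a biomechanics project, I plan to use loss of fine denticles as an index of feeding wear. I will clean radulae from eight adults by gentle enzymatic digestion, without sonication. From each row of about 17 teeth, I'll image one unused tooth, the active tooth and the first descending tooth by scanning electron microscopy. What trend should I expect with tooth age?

**Best answer**

Most people would first ask whether cleaning will strip the denticles, but your mild preparation makes that unlikely.

The larger assumption is that different objects of different ages show the history of one object. That holds only if they all started alike. If they didn't, a few points from the sequence can mimic a trend, conceal one or reverse it.

Your three teeth are standing in for before, during and after use. A denticulate unused tooth followed by two smooth ones would look like rapid abrasion, although you would have no evidence that those two ever had denticles. You would also miss any denticles farther down, and wrongly conclude that use always removes them.

So don't count on a steady decline. Within one Elysia radula, the active tooth can be smooth while a much older descending tooth is denticulate. The evidence is too thin to tell you how many of your eight will be mixed, and wear remains an untested explanation.

Image the whole edge of every fully formed tooth you can reach, in the ascending limb and throughout the descending limb. Tilt before scoring smooth, mark obscured or broken edges unscorable, and plot state against position for each adult. Consistently denticulate unused teeth with smooth used ones would support wear. Smooth, fully formed unused teeth cannot be explained by feeding wear. If the states are scattered, report that pattern, leave its cause open, and drop denticle loss as your wear index.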